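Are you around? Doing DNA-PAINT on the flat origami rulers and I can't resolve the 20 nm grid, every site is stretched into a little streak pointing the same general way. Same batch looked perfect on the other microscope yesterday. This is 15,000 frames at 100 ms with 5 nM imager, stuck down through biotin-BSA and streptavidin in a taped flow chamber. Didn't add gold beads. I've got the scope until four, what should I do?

That's almost certainly drift, and you can probably rescue the data without beads. Over 25 minutes, even slow movement smears every site the same way. Colour the localisations by frame number: a gradient along each streak confirms it.

In Picasso Render, run Undrift by RCC with segments of about 1,000 frames, trying 500 if streaks remain. Then pick 10 to 20 clean origami, use Pick similar to collect a few hundred, and run Undrift from picked. The rulers serve as their own fiducials. Repeating this on single docking sites sharpens things further.

While that runs, prepare a better acquisition. Seal the chamber ends with epoxy or fast silicone, clamp the slide, engage focus lock and let it settle for 15 minutes. Keep your imaging settings. If you have 80 to 100 nm gold beads, add them before sealing, aiming for several per field.

If there's no colour gradient, look at the raw blinks. Elongated spots suggest a cylindrical lens left in the path, or vibration. Remove the lens, check that the table is floating, and turn off the camera fan if water cooling allows. Test each change with 2,000 frames.

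If it's still streaky by three, record one full movie anyway and take the slide to yesterday's microscope, which will separate a chamber problem from an instrument problem.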